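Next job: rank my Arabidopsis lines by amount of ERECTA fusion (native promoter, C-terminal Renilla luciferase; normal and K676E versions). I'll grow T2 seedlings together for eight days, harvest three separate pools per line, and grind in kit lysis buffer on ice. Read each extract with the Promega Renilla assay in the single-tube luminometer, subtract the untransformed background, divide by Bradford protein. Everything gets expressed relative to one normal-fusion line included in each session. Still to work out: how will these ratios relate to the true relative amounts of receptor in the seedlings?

The Renilla kit was designed around soluble enzyme in cultured mammalian cells, so I'm relying on efficient extraction, a fairly transparent lysate and constant light output per molecule. Here I have a membrane receptor in green, walled tissue. Chlorophyll absorbs some of the blue emission, phenolics can inhibit enzymes, and some receptor may stay in the debris. To change the ranking, though, those losses must differ between lines. Seedlings of the same age, grown together and ground at similar tissue-to-buffer ratios, should lose about the same fraction, which cancels against the reference. The same goes for Bradford bias, while the untransformed extract accounts for coelenterazine background.

Next I ask whether each unit of light represents one receptor. Each fusion carries one luciferase, and K676E lies in a separately folded kinase domain, so it shouldn't alter the enzyme's output. If it changes receptor turnover, that is a real abundance difference that I want to measure. Cleaved but active luciferase could mislead me, but it would have to be both a large share of the signal and different between constructs, and I have no particular reason to expect that.

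T2 seedlings also segregate, so a single-locus family contains about a quarter without the transgene. That affects what is in the pool, but not how faithfully I measure it, and the factor is shared among single-locus lines. A few dozen seedlings per pool should keep the sampling variation to roughly 10–15%.

I expect the ratios to track the true relative amounts of fusion approximately proportionally for both versions, so a line reading 2 has about twice the reference's receptor per unit of total protein. I'll go ahead, keeping the read timing fixed and confirming the linear range with a dilution of the brightest extract. The values will be pool averages of total receptor, and I'll treat closely spaced lines as ties.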